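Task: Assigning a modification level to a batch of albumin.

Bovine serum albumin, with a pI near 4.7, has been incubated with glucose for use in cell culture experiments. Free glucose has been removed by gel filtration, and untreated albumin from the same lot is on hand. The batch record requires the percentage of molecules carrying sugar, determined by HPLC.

Standard boronate chromatography uses 250 mM ammonium acetate, often with magnesium, which can trap sugar-free acidic protein and inflate the percentage. Begin instead with magnesium-free 100 mM ammonium acetate, pH 8.6, where most glycated protein can still bind. Decrease the salt until untreated albumin binds as little as repeatable runs permit. Expect full elution to require about 400 mM sorbitol. Record bound area over total area at 280 nm for both preparations. These conditions are borrowed from one enzyme, so verify both albumin fractions by intact mass spectrometry.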